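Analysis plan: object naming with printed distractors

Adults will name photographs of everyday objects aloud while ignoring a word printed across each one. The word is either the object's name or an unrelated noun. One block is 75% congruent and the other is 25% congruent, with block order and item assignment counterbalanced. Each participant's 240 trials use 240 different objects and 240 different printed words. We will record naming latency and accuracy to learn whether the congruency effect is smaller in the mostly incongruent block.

No printed word appears twice for any participant, and that keeps the analysis simple. When a few distractors recur, each can retrieve the response made at its last appearance, even several trials back. Helpful retrievals then cluster on congruent trials in mostly congruent blocks, so the model needs a term for whether the old and current responses match. Here, no word has an earlier appearance to code.

We will therefore use the standard analysis. After removing errors, trials following errors and microphone failures, we will fit a multilevel model of latency with `cong * block_type` and random effects for participants and items. We will add `cong * prev_cong` to allow for the previous trial's congruency. If block position moderates the congruency-by-block interaction, we will analyse first blocks separately.

We will report that interaction and its confidence interval as the effect of block composition on interference.

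Evidence for the retrieval effect is mixed across laboratories, so anyone adapting this plan to recurring words should test it by comparing estimates with and without a response-match term.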